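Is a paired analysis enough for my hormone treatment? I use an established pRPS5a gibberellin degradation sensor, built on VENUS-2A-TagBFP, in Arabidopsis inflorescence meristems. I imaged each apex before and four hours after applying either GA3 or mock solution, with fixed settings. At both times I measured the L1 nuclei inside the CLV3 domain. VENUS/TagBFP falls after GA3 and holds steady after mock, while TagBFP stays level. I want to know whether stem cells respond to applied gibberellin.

Yes, a paired analysis suits this experiment.

These reporters need extra care when you compare the meristem center with its periphery. The center has a lower VENUS/TagBFP ratio even when the construct lacks a degron, which can make stem cells appear to signal more than their neighbors. Answering that spatial question requires a baseline map from a nondegradable line.

You measured the same domain at both times, however. A fixed positional factor affects both readings and cancels when you divide one by the other, so it cannot produce your treatment response.

Go ahead and average the nuclear ratios within each apex at each time. Calculate log(after/before) for every apex, then compare the GA3 and mock groups, for example with Welch's t-test. Count plants as your replicates, since nuclei within an apex are not independent, and report the fold change with its confidence interval. A clearly larger decline with GA3 supports the ordinary reading that the stem cells perceive the applied hormone and degrade the sensor.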